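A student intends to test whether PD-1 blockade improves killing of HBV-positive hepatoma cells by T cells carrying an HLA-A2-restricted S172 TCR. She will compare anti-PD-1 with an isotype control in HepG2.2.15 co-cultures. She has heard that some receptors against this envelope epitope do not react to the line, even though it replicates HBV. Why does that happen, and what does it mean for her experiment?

Question 1: Why do these receptors miss the line?

The cause has not been settled. Limited antigen combined with modest avidity is one possibility, and antigen processing or HLA-A2 supply may contribute. The miss itself is real, and can occur with a receptor that kills other envelope-positive targets.

Question 2: Would no killing in either arm show that blockade is ineffective?

No. Blockade relieves inhibition of T cells that are receiving a TCR signal, and she would have no evidence of such a signal. Killing through a C18 or S20 receptor would not supply it, because those work on this line even when S172 receptors fail.

Question 3: What should she do first?

She should test her TCR on HepG2.2.15 and on an unrelated target, HLA-A2 HeLa with and without the S gene. She should also try a HepG2 line making more envelope, measuring killing because IFN-γ there can be weak. A specific response on any of them justifies keeping the receptor. She should then run the antibody comparison on a hepatoma target that it recognizes and that expresses PD-L1.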